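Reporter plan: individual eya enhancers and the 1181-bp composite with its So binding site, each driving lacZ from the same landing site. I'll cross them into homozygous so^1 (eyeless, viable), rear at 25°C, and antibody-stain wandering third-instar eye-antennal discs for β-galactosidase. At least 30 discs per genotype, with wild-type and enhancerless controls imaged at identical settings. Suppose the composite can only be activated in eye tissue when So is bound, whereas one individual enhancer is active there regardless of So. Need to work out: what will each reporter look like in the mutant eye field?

The so^1 allele is a regulatory mutation that removes so expression from the developing eye field while sparing its essential functions elsewhere, which is why homozygotes are viable but eyeless. Their third-instar discs have a fairly normal antennal portion and a much reduced eye portion, with extensive cell death and no normal furrow or photoreceptors. Some eye-field tissue remains to be scored.

Could enough So remain to switch on the composite? It would have to be present in those same eye-field cells. The so expression that keeps these flies alive is in other tissues, and a nuclear transcription factor made there cannot supply the eye disc. For this purpose the eye field is effectively null, so residual So is not a realistic source of signal.

The composite should therefore be off in the mutant eye field, with staining at about the enhancerless background, while staining clearly in wild-type discs.

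The So-independent individual enhancer should stay on in the surviving eye tissue. Its domain will be smaller and distorted compared with wild type, without the usual pattern around a furrow, so compare intensity within the remaining tissue instead of total signal per disc. Its staining also shows that this tissue can still express lacZ, making the blank composite interpretable as a need for So. The other individual enhancers cannot be predicted from these assumptions and should each be scored against their own wild-type pattern.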